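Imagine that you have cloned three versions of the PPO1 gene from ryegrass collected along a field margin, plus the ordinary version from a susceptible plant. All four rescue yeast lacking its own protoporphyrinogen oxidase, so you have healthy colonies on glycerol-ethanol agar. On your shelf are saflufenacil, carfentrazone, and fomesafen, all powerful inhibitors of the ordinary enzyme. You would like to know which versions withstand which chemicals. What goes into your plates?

Whatever stops the susceptible version, and you must find that separately for each chemical. One recipe with modest doses may let everything grow. Expect to need several hundred times the enzyme's IC50, and expect acidity to pull in opposite directions: it strengthens saflufenacil but weakens carfentrazone. Take 500 micromolar at pH 3 and 100 micromolar at pH 6, respectively, as first guesses. Then halve and double those doses at both pH values until your susceptible strain barely grows. Fomesafen may never get you there. In that case, colonies tell you nothing about resistance, and you need purified enzyme or plants.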